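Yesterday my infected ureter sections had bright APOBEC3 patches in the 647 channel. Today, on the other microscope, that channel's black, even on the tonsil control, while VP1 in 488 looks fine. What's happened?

Most likely the second microscope isn't set up to excite or detect 647. Losing the tonsil signal too, just after changing instruments, points to the far-red light path.

The quickest test is to put the tonsil slide back on yesterday's microscope with yesterday's settings. If it's bright, your staining is fine. If that microscope is busy, try any known good far-red slide on today's.

Check that the 633 to 640 nm laser or red LED is fitted and on, and that the channel uses a Cy5 filter set or collects at about 660 to 720 nm. A Texas Red cube won't do, and some lamps give little red output. Then check the detector, because colour cameras often have an infrared-blocking filter that removes much of this signal. Use the monochrome camera, try a 0.5 to 2 second exposure and autoscale the display. Judge it on screen, since 647 emission is almost invisible through the eyepieces. If the hardware is missing, use the original microscope.

If the slides are now dark on both, the dye has probably faded. Some mountants, notably original Vectashield, can quench Alexa Fluor 647, so try washing and remounting in something like ProLong, or restain spare sections.

Collect everything you plan to compare on one microscope with the same settings, as intensities won't transfer between them.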